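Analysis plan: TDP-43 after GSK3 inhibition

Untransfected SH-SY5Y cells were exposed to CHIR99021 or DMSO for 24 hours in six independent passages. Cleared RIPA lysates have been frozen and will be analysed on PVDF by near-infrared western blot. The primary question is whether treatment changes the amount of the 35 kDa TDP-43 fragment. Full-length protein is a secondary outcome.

The fragment here is at basal, endogenous levels, where Proteintech 10782-2-AP may miss it despite immunogen overlap and so mask a reduction of over half. We will therefore probe with Abcam ab57105 at 1:1,000. Because experience varies among laboratories, a pilot must first show that the DMSO band would remain quantifiable after such a reduction. An absent band will prompt an antibody comparison before any biological interpretation. Unsaturated, background-subtracted fragment signal will be normalised separately to loading control and full-length protein, then expressed relative to DMSO.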